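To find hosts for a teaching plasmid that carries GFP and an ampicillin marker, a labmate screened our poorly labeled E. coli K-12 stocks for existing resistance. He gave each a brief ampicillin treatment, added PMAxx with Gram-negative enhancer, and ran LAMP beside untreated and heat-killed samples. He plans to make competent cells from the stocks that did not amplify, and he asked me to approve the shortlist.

A shortlist drawn up now could include stocks that are already resistant, and these would cover the selection plates whether or not they took up the plasmid. Ampicillin and enhancer together can let PMAxx block amplification from resistant cells. His untreated sample never experienced that combination, and the heated one should be negative regardless, so neither tests for it.

His negatives are indeterminate. He should take a known resistant strain and a susceptible, plasmid-free host, incubate each with and without ampicillin, and process them undyed, with PMAxx only, and with PMAxx plus enhancer. A usable condition leaves the treated resistant strain about as strong as live cells while the treated host goes negative. PMAxx only is the likely choice. He can then rescreen alongside both treated controls.

A later screen for tetracycline markers would need its own comparison, because there the enhancer appears necessary to recognize susceptible cells. Neither preference has been checked widely, so he should confirm his chosen hosts by broth microdilution before preparing competent cells.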